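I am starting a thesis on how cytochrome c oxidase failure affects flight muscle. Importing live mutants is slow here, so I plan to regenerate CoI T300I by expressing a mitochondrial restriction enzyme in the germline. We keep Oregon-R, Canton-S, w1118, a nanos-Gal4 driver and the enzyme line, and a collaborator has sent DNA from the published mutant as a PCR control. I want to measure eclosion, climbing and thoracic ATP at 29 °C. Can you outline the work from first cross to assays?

The choice of mother matters most. T300I blocks eclosion and kills adults at 29 °C when CoIII residue 109 is leucine. With proline, found in most stocks including tested w1118, it is essentially normal. Donors look healthy either way, so mutating a convenient stock and checking only CoI will probably give healthy mutants.

1. Sequence the whole mtDNA coding region from your collaborator's sample and all five cultures. Do not rely on stock names.
2. Pick the closest match that is homoplasmic for leucine 109. Look carefully at the driver, since the original donor was a germline driver stock. If none qualifies, obtain one that does.
3. Pass that mtDNA through females in every cross, and introduce transgenes through males. If the driver qualifies, cross its virgins to enzyme males. Fathers cannot supply the leucine later.
4. Confirm T300I, leucine 109 and homoplasmy in recovered lines. Keep the donor or a silent mutant from the same selection as a control, and backcross everything to one nuclear background.
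5. Pilot survival at 29 °C before scaling up. If adults outlive five days, recheck CoIII first. Keep any proline line as a suppressed comparison, and remake the mutant from a leucine donor.

If unexplained rescue follows the maternal line after backcrossing, map it. Combine mutant and suppressing genomes by cytoplasmic transfer, then express a germline restriction enzyme that cuts each at a different position. Allow thousands of females, as roughly 1–10% may yield recombinants. Among recombinants retaining T300I, find the segment shared by rescued lines, and narrow it with an enzyme cutting nearer. Selectively cut residual wild-type genomes to exclude rescue by them. Confirm the candidate by remaking T300I in a background naturally carrying it.

Only this one interacting pair is established, and nuclear modifiers remain possible, so keep the pilot even with a perfect match.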